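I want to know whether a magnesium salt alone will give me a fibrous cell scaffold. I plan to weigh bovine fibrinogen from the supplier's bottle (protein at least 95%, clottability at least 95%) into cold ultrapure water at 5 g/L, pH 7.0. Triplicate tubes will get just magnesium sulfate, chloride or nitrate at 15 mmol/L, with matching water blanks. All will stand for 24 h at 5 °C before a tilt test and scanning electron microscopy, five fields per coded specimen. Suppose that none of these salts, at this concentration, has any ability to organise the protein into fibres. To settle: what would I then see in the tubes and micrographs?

If the salts are inactive, fibres would need some other cause. The powder could bring in buffer salts, but at 95% protein or more, everything else amounts to at most 0.25 g/L. That is roughly 4 mmol/L if it is all sodium chloride, or 1 mmol/L if sodium citrate, which is little reason to expect a gel, and the blanks contain it too. High clottability means that the protein clots when given thrombin, and I am adding none.

Fibrinogen has limited solubility in cold water at low ionic strength, so some haze or sediment is possible, and the amount may differ between blanks and salted tubes. Such disordered aggregates would not hold the liquid in place. On a dried specimen, protein would form a film or clumps, and any remaining salt could leave crystals or crusts.

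I would therefore expect all the tubes to flow when tilted. The micrographs should show smooth or granular protein deposits, with no extended fibre network in the sulfate, chloride, nitrate or water samples.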